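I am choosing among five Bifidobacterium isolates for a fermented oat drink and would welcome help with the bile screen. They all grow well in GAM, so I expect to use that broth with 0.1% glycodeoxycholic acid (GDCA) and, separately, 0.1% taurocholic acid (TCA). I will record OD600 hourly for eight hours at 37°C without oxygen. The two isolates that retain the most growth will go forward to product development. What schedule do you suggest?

Reserve the first day for checking the medium. GAM with 0.1% GDCA may slowly solidify, on evidence that goes no further than anecdote, and you could end up selecting isolates from readings that do not track growth. Using 0.05% GDCA and 0.1% TCA works for six hours with Lactobacillus paragasseri JCM 5343, but nobody can promise that for your bifidobacteria over eight.

Incubate plain GAM, both GDCA concentrations and 0.1% TCA, with and without cells at screening density. Tilt the tubes hourly for the full eight hours under your screening conditions. If thickening requires cells, check all five isolates individually. Note any precipitate, since the instrument counts it as turbidity.

Expect to screen at 0.05% GDCA, keeping 0.1% if it stays liquid and going lower if both thicken. Use one GDCA dose for all isolates, and report any difference from the TCA dose.

If your specification demands at least 0.1% and that broth sets, switch to MRS agar containing 0.1%, 0.25%, 0.5% and 0.75% GDCA. After five anaerobic days at 37°C, provided the salt-free controls grow, select the isolates that tolerate the most.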